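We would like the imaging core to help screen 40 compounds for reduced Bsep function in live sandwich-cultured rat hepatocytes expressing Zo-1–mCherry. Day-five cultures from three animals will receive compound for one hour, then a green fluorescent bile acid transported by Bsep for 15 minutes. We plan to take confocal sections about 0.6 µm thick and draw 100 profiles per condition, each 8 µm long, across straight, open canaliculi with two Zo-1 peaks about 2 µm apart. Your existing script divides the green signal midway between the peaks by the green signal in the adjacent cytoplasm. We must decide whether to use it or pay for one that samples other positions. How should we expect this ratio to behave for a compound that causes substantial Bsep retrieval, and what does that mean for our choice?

A midpoint-to-cytoplasm ratio works if the midpoint lies in the compartment whose signal should change. If your green label were on Bsep itself, retrieval would shift it a short distance from the membrane into nearby vesicles, and other sampling positions could matter. Your label is on the transported bile acid, however, and the point between the Zo-1 peaks lies in the lumen where it accumulates. Removing Bsep from the membrane should reduce delivery there while leaving as much or more dye in the cell. Both changes lower the ratio.

Could blur conceal that fall? With peaks about 2 µm apart, the midpoint is well clear of either edge at confocal lateral resolution, and a 0.6 µm section should fit reasonably within an open lumen. Collapsed canaliculi would undermine this, but you are measuring open ones. Retrieved Bsep might load some nearby vesicles with dye, but any such signal in the cytoplasmic sample would lower the ratio further.

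Reduced uptake should dim both compartments, so the ratio would at least partly compensate. Residual export by other transporters could soften the fall, but sampling elsewhere would not remove that contribution. Direct Bsep inhibition or leaky junctions could also lower the ratio. Inhibition belongs among your hits, since you are screening for reduced function, while leakage is a possible false positive that extra positions would not reliably identify.

Use the existing script. I am confident that substantial retrieval will lower the ratio relative to vehicle-treated cells from the same animal, although the size of the drop is less predictable. Report hits as reduced canalicular accumulation, since this readout alone does not establish retrieval as the cause.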